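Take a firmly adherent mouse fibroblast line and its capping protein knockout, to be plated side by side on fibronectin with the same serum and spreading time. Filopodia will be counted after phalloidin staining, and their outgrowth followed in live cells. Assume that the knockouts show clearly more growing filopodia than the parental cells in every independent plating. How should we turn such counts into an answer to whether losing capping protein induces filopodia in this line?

A count of filopodia reflects both what a cell lacks and what it is sitting on. The reasoning follows from those two influences.

1. Let K be the mean number per knockout cell and P the mean number per parental cell in one plating. The quantity of interest is D = K − P.

2. Both means come from the same coating, serum and spreading time. D therefore measures the difference between the lines under those conditions.

3. A surface can suppress that difference. This happens in NIH 3T3 capping protein knockouts, which develop surplus stress fibers and focal adhesions on fibronectin but display numerous filopodia on bare glass or poly-L-lysine. In strongly adherent cells, a D near zero on fibronectin thus has two readings: there is no induction, or the induction is hidden. That outcome calls for a weakly adhesive surface.

4. Here D is clearly positive on fibronectin. Masking can conceal an excess but cannot create one, so the ambiguity in step 3 does not arise. Whatever the cells might do on glass, the excess on fibronectin would stand.

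5. The projections grow outward in live cells, so retraction fibers do not account for the difference.

The ordinary analysis therefore applies. Score coded images using a single definition of a filopodium. Average the counts for each line within each plating, and subtract to obtain one D per plating. Cells on a coverslip share their handling, so treat the platings as the replicates. For n platings whose differences have standard deviation s, the 95% confidence interval is mean D ± t × s/√n, where t is the two-sided critical value for n − 1 degrees of freedom.

Report that mean and interval, stay with the single coating, and conclude that losing capping protein induces filopodia in this line on fibronectin.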